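This procedure tests for premature mammary involution when mouse dams raise underweight pups. Examining only the inguinal #4 gland, as is usual, can miss severe involution entirely. In dams with whole-body loss of STING function that are given ten foster pups, the thoracic #3 glands are much smaller than wild type by lactation day 10. They have far fewer alveoli, raised pSTAT3 and cleaved caspase-3, and reduced pSTAT5. The same animals' #4 glands have smallish alveoli but normal levels of all three markers. Their β-casein staining is strong even though the pups grow poorly, so it is no proof of milk delivery.

Why the positions differ is unknown. They may differ intrinsically in developmental signaling, or weakened and dying pups may leave #3 teats unsuckled, causing involution through milk stasis. Regression of #3 probably contributes to poor pup growth, though it could also result from it.

Collect #3 and #4 from every mutant and control dam, and analyze them separately. While the dams are nursing, record pup deaths and which teats are suckled, and replace lost pups to hold litter size constant.

One workable setup replaces each litter with ten age- and weight-matched wild-type pups, weighs them daily, and collects glands on lactation day 10. Fix the glands overnight in chilled 4% paraformaldehyde. Stain sections with H&E, and immunostain for pSTAT3, cleaved caspase-3 and pSTAT5 after 5 minutes of pressure-cooker retrieval in 10 mM sodium citrate, pH 6.0. Score involution where alveolar loss accompanies raised pSTAT3 and cleaved caspase-3 and reduced pSTAT5.

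Compare genotypes within each position, with the dam as the replicate. To claim a regional effect, test whether the within-dam difference between #3 and #4 depends on genotype. If only #3 regresses, sample days 1–2 to see whether regression precedes the growth deficit and any teat disuse, since pups also abandon teats that are already dry. Virgin and late-pregnant #3 glands help distinguish regression from failure to develop.

The mismatch is established for #3 and #4 in fostering STING-mutant dams at mid-lactation. With other lines, other stages or a dam's own litter, take both glands anyway as a cheap precaution, and inspect the other three pairs at dissection. One gland is enough when the question concerns only that gland, as after a local transplant. When the question is why pups grow poorly, analyze both #3 and #4 by default, and turn to other causes if neither shows involution and the other pairs look normal.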